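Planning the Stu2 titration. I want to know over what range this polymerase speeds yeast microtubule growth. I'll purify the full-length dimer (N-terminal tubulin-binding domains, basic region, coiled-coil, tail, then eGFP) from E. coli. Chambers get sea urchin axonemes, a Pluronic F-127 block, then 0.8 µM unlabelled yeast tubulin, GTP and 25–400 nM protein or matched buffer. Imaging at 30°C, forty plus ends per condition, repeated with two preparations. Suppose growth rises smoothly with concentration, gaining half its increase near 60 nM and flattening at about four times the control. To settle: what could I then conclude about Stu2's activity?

Stu2 binds tubulin through its N-terminal TOG domains, while its basic region helps hold it on the microtubule, allowing repeated delivery of subunits to the plus end. An end accommodates a limited number of polymerases, so stimulation should saturate.

Could eGFP distort this? It would have to disturb tubulin binding, dimerisation or end association, but it follows a flexible tail at the opposite end from the TOG domains. A smooth fourfold stimulation at tens of nanomolar is also the behaviour of a functional polymerase, so the tag gives me no reason to change the interpretation.

I could conclude that purified Stu2 is sufficient to accelerate yeast microtubule plus-end growth, by up to about fourfold at 0.8 µM tubulin and 30°C. It acts over tens to a few hundred nanomolar, with half-maximal stimulation near 60 nM, where growth is about 2.5 times the control, and little further gain towards 400 nM. I will report 60 nM as the half-maximal concentration for growth stimulation, showing the fits for both preparations.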